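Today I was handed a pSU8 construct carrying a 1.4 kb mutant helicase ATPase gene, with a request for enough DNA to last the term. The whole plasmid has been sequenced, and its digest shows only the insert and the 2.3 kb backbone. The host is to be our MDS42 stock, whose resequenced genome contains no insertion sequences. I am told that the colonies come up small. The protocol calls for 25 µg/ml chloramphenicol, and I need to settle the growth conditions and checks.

I should check the host before choosing the dose, because that decides whether this construct needs special selection. A mutant ATPase in pSU8 is the sort of plasmid in which routine chloramphenicol can select an IS10 insertion just upstream of cat. The backbone then gains 1.3 kb while the insert stays intact. In XL1-Blue, or an unverified DH5α stock, I would start at about 10 µg/ml to reduce that risk.

However, the element has to come from somewhere. Our host has no insertion sequences, and that comes from sequencing the actual stock, which tells me more than a listed genotype would. The full plasmid sequence and clean digest give no sign of a copy arriving with the DNA either. There is no source of IS10, so I will follow the protocol at 25 µg/ml.

1. I will set aside some of the supplied DNA as a reference and transform our MDS42 stock.
2. I will plate at 25 µg/ml, with untransformed cells on a separate plate to show that selection works.
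3. I will pick several typical colonies into broth at the same dose. Small colonies may simply reflect a burdensome insert, and an unusually large one could have lost its function.
4. I will miniprep them and run digests beside the reference, expecting 1.4 and 2.3 kb. Deletions are still possible in this host.
5. I will sequence the insert of a correct clone to confirm that it retains the intended substitution and has gained no others.
6. I will freeze that clone, grow the large culture with as few passages as possible, and digest the final preparation before handing it over.

I see no reason to add a dose comparison or a cat promoter PCR. Our ordinary plates will do, and I can transform this afternoon.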